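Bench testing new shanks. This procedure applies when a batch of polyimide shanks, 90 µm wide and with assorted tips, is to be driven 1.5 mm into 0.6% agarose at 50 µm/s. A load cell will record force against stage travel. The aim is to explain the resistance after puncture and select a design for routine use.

1. Start with a sharp, thin tip, such as 15–45° at 25.4 µm thickness. It cuts a straight crack at nearly constant force. Flat ends open cones and reach roughly ten times the force with less shaft buried, so friction on a lengthening shaft is a misleading explanation.
2. Record several insertions and withdrawals in fresh gel. Results differ between labs, so we need our own baseline.
3. Repeat on video with DiI (2 mg/mL in ethanol), which stains cracks within seconds. Accept the images only if forces match the baseline, since staining could disturb the test.
4. Sharpen or thin any tip that opens cones, bearing in mind that thinner shanks buckle sooner. Keep tips that cut straight.
5. Lubricate and film again if withdrawal takes a substantial pull or force climbs without cones. A sustained pull means friction or adhesion, although a weak one does not exclude friction going in.
6. Report shape and force separately, because shape does not identify what bears the load. Adopt a design that cuts straight without buckling.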